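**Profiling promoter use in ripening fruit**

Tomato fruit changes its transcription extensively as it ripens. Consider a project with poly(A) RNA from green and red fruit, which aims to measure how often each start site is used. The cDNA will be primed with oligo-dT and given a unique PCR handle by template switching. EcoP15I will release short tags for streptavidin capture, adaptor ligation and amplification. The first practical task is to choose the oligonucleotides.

Both the switching oligonucleotide and the oligo-dT primer should be synthesized with 5′ biotin-TEG. Retain the modification on both primers during the brief PCR, about three cycles, that precedes digestion.

Beginners tend to reserve biotin for the end they wish to recover. On the oligo-dT, however, it serves a second purpose, which is to suppress byproducts bearing that primer's sequence. Its bulk may stop reverse transcriptase from switching templates after copying a primer molecule, an event that would create a capturable, amplifiable imitation of a tag. This mechanism remains conjectural, and the benefit has little documentation and no established magnitude.

A contaminant matters when it survives the entire procedure. Biotinylated fragments from the poly(A) end survive capture, but should fall behind during amplification from the adaptor and the switching handle. Designs with a common handle at both ends, or with capture as their sole selection, lack this safeguard.

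Assess a trial library by dividing the number of raw reads containing primer sequence, on either strand, by the total number of raw reads.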